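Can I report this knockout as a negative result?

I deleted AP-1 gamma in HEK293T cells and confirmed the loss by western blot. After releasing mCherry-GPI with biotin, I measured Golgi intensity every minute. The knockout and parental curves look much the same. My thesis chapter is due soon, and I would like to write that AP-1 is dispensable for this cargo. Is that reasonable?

Golgi fluorescence falls whenever cargo leaves, whether or not it was sorted. Cells missing AP-1 can unload through microtubule-dependent tubules at about the usual speed, so for now you can claim only that bulk exit speed is preserved.

Repeat both lines side by side, with and without 10 µM nocodazole. Start it four hours before release and leave it in. Make sure parental cells still export from their scattered stacks. Film for two hours, include all stacks in a marker-based mask, and rule out delayed arrival. Fit A·exp(−t/τ) + C from each peak. If τ(knockout)/τ(parental) consistently increases with nocodazole, a bypass was probably hiding a defect in microtubule-independent export. That still won't give you AP-1's share of ordinary traffic.

Also reopen your movies and look for extra tubules. Then co-release the cation-dependent mannose 6-phosphate receptor without nocodazole. It normally travels separately, so shared tubules suggest missorting.

The AP-1 evidence is mostly from HeLa, and the mixing evidence is slim, so let these checks decide for your line.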